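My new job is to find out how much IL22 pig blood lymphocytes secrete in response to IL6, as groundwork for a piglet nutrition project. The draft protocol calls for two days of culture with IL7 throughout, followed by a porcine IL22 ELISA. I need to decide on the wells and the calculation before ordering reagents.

Ordinarily I'd subtract the IL7-only reading and call the rest the IL6 effect, but that leaves in anything IL7 does only when IL6 is around. Mouse EL4 T cells have exactly this problem: IL7 alone gives no IL22, yet it lifts their response to IL6. Applying that to pigs would be a guess, so I need a pilot.

Washed cells will get vehicle, IL7 at the protocol dose, 10 ng/ml IL6, or both. I'll include a positive control with and without IL7 to see that they can still make IL22. After 24 and 48 hours I'll divide calibrated ELISA values by live cell counts, so that I don't mistake fewer cells for less induction. Then I'll set IL6 minus vehicle beside both minus IL7.

Matching effects in healthy cells would let me keep the draft protocol at that dose, calculated per cell. A bigger effect with IL7 means carrying and reporting both arms. If the cells can't manage without IL7, it stays in, and I'll report their IL6 response as conditional on it.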